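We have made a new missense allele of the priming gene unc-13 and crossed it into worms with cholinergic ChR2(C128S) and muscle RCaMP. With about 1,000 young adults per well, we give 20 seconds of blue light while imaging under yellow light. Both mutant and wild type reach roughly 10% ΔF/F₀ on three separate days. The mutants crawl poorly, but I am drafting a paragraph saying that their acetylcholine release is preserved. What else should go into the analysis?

Hold that paragraph, because your recording ends about where the informative part begins. Priming mutants can match the wild-type peak even with almost no evoked current. More excitable muscle is the likely explanation, and it need not push the peak above normal.

Repeat the three days with blue light lasting 120 seconds. Leave it on throughout, since your yellow imaging light closes this otherwise slow channelrhodopsin. Expect wild-type wells to crest within 20 seconds and sink over the following 100. Do not borrow timings from single worms, which run several times faster.

Correct for the blue-light offset and confirm flat traces without retinal. Then compute N(t) = ΔF(t)/ΔF(peak) well by well and take its mean over 90–120 seconds. This window is an untested starting choice, so refine it with wild type and an established priming mutant, then lock it before scoring your allele.

Provided that peak size and timing remain comparable, a reproducibly lower mean supports a failure to sustain transmission. It would not prove faulty priming, as loading and recycling defects also fade early.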